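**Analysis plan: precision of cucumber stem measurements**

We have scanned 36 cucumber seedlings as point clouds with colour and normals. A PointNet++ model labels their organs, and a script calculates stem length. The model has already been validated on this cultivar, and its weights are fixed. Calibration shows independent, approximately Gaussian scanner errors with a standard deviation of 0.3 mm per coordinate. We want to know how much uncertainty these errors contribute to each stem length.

We will add Gaussian noise at the calibrated 0.3 mm to every coordinate, making 200 copies of each cloud. Each copy will pass through the whole pipeline, including normal estimation, and we will report the standard deviation of stem length for each seedling.

Much heavier jitter, around 4-11% of plant height, is worth trying when training on a few dozen clouds with colour and normals, where a network may memorise positions. Our weights are fixed, so nothing can be memorised here. Exaggerated noise would misrepresent the scanner's contribution, and the realistic level is correct.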